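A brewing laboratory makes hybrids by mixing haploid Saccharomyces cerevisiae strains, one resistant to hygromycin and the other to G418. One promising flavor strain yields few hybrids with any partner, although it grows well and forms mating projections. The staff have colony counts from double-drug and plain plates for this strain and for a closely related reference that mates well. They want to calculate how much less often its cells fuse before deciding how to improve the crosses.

Start from what must happen for a hybrid colony to appear. Let N be the number of viable units plated, p the mating pairs per unit, f the probability that a pair fuses, and g the probability that a fused pair grows under selection. The expected count is:

C = N × p × f × g.

Plain plates supply N, so the dilution-corrected frequency C/N equals p × f × g. Dividing the test frequency by the reference frequency gives:

R = P × F × G,

where each capital on the right is the corresponding test-to-reference ratio.

Reading R as fusion assumes that G is one. Budding yeast normally joins its nuclei promptly, and a zygote that fails to do so tends to bud off cells with only one parental nucleus. Holding both markers in one cytoplasm therefore does not ensure a colony. Even fungi that can form dikaryons may lose products when early karyogamy is blocked. Further plating cannot separate F from G, so a measurement independent of growth is essential.

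1. Run test and reference crosses together with the same partner. Add a cross between two affected parents if available, but do not assume that a normal partner rescues the defect.
2. Use a pilot dilution series to obtain countable plates, and calculate R.
3. Label one parent's cytoplasm fluorescently. Once reference zygotes appear, usually within a few hours, score about 100 joined pairs per cross for signal in both cells. Divide the test fraction by the reference fraction to obtain F.
4. Check that pairs are equally common. If so, P is about one and G ≈ R/F.
5. Attribute low F to defective cell fusion. If F is normal and R is low, investigate events after fusion.
6. Label the parental nuclei in different colors, and check whether they remain separate when reference zygotes show both colors in one nucleus.

G is an inference, and its size need not transfer between species or strains. Test it by moving single zygotes onto selective agar and following their growth.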